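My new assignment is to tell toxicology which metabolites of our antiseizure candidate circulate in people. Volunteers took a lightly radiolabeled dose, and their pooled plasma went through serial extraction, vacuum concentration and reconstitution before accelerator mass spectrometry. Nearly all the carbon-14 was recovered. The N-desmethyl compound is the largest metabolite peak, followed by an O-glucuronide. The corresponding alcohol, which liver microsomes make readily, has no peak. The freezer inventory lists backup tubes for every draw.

My first thought was to leave the alcohol off. But hydroxylation and demethylation could be one pathway here. If the hydroxyl sits on the N-methyl carbon, losing formaldehyde during workup would move that material into the desmethyl peak, and recovery would never reveal it. The glucuronide hints that the alcohol forms, though it cannot tell me that it reaches the blood.

So the backups come before the list. I will take early, middle and late tubes, crash the protein once on ice, omit the concentrator, and go directly to high-resolution LC-MS, injecting the worked-up extract too. My targets are shifts of +15.995 and −14.016 Da from parent, supported by retention and fragmentation. An alcohol-to-parent ratio that collapses with full processing would implicate our handling.

In that case toxicology hears that the alcohol circulates, that I cannot quantify it without a calibrated, stability-controlled assay, and that our largest metabolite peak may combine two compounds. I should not assume much inflation, because evidence on its size is scant. Running microsomal incubate in blank plasma through both preparations will test whether conversion happens.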